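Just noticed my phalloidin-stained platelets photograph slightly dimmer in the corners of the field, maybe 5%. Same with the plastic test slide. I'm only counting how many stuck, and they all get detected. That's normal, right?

Yes, that's normal. A 5% falloff towards the corners is mild vignetting, which nearly every fluorescence microscope shows because illumination and light collection are slightly less efficient at the edge of the field. Seeing the same pattern on the plastic slide tells you it comes from the optics rather than your staining or the platelets.

Since you're only counting and the corner platelets are all detected, it won't affect your result, and you don't need to correct or crop anything. Keep the exposure and detection settings the same across conditions and carry on.

It would only matter if you later wanted to compare phalloidin intensity per platelet. In that case, an averaged image of the plastic slide, taken with the same objective and filters, would serve for flat-field correction.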